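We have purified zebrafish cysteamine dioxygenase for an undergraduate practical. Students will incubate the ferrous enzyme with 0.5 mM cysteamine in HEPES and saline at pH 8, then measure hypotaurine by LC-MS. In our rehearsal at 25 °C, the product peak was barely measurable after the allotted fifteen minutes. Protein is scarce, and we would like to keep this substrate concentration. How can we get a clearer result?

Try concentrated glycerol before spending more protein. Ordinary aqueous buffer leaves the mouse enzyme well short of its capacity, whereas 55% glycerol speeds it roughly sevenfold when cysteamine is well below KM. It appears to help the substrate grip ferrous iron with its amine as well as its thiolate. That knowledge is slender and confined to mouse ADO, so your fish enzyme needs its own check.

1. Set up 1 mL reactions containing 0, 500 or 688 µL of 80% glycerol, giving 0, 40 or 55% by volume. Subtract whatever the protein stock contributes. Testing only a few percent could miss the effect.
2. Keep each at 20 mM HEPES, 50 mM NaCl, pH 8 and 25 °C. Leave out BSA, sucrose and PEG-200, all of which inhibit mouse ADO.
3. Mix thoroughly, aerate gently, add equal amounts of enzyme and start with fresh cysteamine. Prepare a blank without enzyme for each condition.
4. Take early samples, dilute them and quantify hypotaurine against standards containing the same glycerol. Raw peak areas can mislead because ionization changes.

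If glycerol helps, give every student the same premixed buffer at the best percentage.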